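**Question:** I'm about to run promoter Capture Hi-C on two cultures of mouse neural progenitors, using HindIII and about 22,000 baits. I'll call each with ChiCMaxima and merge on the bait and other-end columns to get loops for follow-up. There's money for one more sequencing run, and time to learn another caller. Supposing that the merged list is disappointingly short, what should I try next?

**Best answer:** Consider what the merge demands: two incomplete samples must choose the very same position out of many similar neighbours. When counts are low, random fluctuations reorder those neighbours, and a feature present both times gets two addresses.

For you, the addresses are HindIII fragments. A loop called one fragment over disappears from the merge as completely as a loop that never recurred, so a short list could persuade you to pay for rescuing healthy libraries.

Such near misses can be common between good replicates. Exact agreement is roughly 4-8% for ChiCMaxima, 16-20% for CHiCAGO and up to half for GOTHiC. Don't shop for a caller on that number, since GOTHiC can agree best while overlapping active chromatin least.

Change the matching before spending anything. Take each call's distance to its nearest counterpart at the same bait in the other culture, and read a tolerance off the distribution. The usual first choice is 20 kb, which may lift agreement to around 35-40%, though you'll need finer evidence to name an enhancer.

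Not every lab sees the same behaviour, so confirm it in your data. Compare CTCF, H3K27ac and H3K4me1 enrichment under both rules, against all mappable non-bait fragments, and overlay the smoothed profiles. If enrichment holds up and offset calls share peaks, use the tolerant list and report both rates.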